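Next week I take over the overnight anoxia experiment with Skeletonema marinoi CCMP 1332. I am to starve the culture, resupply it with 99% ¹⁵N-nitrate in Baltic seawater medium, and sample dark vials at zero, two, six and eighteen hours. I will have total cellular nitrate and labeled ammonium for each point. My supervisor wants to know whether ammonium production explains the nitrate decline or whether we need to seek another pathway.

My ammonium will come from whatever nitrate the cells hold, labeled or otherwise. Despite starvation and nearly pure tracer, this diatom's store can be only about half ¹⁵N. I could therefore overlook half the ammonium and chase a pathway that isn't there.

I need three washed pellets from hour zero, each assayed for labeled and total nitrate. Their ratio, labeled over total, is my f. I will divide every ¹⁵N-ammonium value by f, plot that against total nitrate lost, and bring my supervisor only the leftover difference as a candidate for another pathway.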